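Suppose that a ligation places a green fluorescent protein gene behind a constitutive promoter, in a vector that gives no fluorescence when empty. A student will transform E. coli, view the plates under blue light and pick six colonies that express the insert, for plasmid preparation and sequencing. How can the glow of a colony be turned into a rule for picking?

Begin with the sources of a colony's light. Its fluorescence is F = B + D + A, where B is background, D comes from dissolved protein and A comes from fluorescent protein in aggregates. Empty-vector colonies supply B, assuming similar size and age. Subtraction leaves F − B = D + A.

Solubility concerns D/(D + A), which that sum cannot determine. This is how a bright colony can hold mostly insoluble protein. Bench experience is that sonication can also make such protein look soluble, so a solubility screen would default to B-PER detergent extraction, with finalists confirmed by size-exclusion chromatography. Results differ between labs, so anyone running that screen should check split cultures with and without sonication.

The student, however, only needs to know whether the insert is expressed. Both D and A come from expressed protein, so F clearly above B answers the question however the protein is divided. No extraction is needed. Pick six well-separated colonies that plainly outshine the empty-vector control, and sequence their plasmids.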